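# Filtering common variants from tumor-only exomes

In tumor-only exomes aligned to GRCh38, an older gnomAD annotation can miss very common alleles. Relying on it, even at a 5% cutoff, can leave polymorphisms looking like recurrent cancer mutations. The direct evidence is one long in-frame LNP1 insertion, missing from the v2.1.1 annotation but very common in v4.0. In any database, absent does not mean rare, because an allele may be uncovered, uncalled or represented differently.

In Korean exomes annotated with ANNOVAR and filtered at 5% East Asian frequency, gnomAD v4.0 exomes remove about a quarter more distinct coding and splice variants across a cohort than v2.1.1. That size shouldn't be assumed for other builds or quality filters. The gap may reflect alleles missing from the older annotation, perhaps through liftover, or artifacts listed as common in the newer one. Better overall accuracy isn't established.

For similar pipelines, use this procedure by default.

1. Normalize variants and annotate them with a current release native to your build. On GRCh38, use v4.0 or later rather than v2.1.1. Keep missing frequencies distinct from zero.
2. Filter variants above 5% in the matching ancestry in any of gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes or a local panel, such as KOVA 2 for Koreans. This removes modestly more than current exomes alone.
3. Tag removals rather than deleting them, and protect known somatic hotspots. About half the combined removals can be uncommon in a small set of local normals, although that does not make them somatic.
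4. Look up highly recurrent survivors. Recheck shortlisted candidates against another local panel, such as KRGDB, at the same cutoff to catch further common alleles.
5. Screen for remaining germline variants. One workable recipe is to process comparable normals through the same pipeline for comparison, and flag candidates when more than half their carriers have a variant allele fraction of 40–60%. Flags mean only possibly germline, and confirmation needs matched normals.

If an existing conclusion depends on the release, annotate the same calls with both. Inspect newly removed variants. If they pass quality filters and are common in genomes or local normals, rerun downstream analyses without them. If they are flagged, sparsely genotyped or common only in exomes, review them as possible artifacts before calling them germline.

An older database is enough to remove a well-covered, quality-passing SNV that it already lists far above 5% in the relevant ancestry. Release also matters little for germline removal when you have a well-covered matched normal. If you have one, use it. Otherwise, filter with current, combined sources and keep the removals recoverable.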